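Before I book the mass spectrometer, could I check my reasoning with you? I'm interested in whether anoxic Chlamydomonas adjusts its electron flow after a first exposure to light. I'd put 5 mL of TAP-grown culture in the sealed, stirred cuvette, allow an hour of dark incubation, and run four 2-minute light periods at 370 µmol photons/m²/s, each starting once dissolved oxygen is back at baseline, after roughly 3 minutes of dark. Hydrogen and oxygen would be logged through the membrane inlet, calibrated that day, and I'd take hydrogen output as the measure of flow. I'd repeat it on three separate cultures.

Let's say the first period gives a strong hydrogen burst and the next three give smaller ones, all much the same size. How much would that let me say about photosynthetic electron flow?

My first reading is that the initial illumination switches the cells into a different state, which sends fewer electrons to hydrogen and persists through three minutes of darkness.

Could oxygen from that first period be doing it instead? It both competes for electrons and inactivates hydrogenase. But you wait for it to return to baseline in a stirred sample, so it isn't lingering when the next period starts. Enzyme damage could outlast the oxygen, though I'd expect repeated exposures to keep shrinking the bursts. One drop followed by three matching responses fits that poorly, and you'll have the oxygen record for every period.

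Hydrogen reports the branch that reaches hydrogenase, so I'd word the claim that way. Your simultaneous oxygen traces will help describe the adjustment, with lower net evolution favouring a slowdown, and maintained or higher evolution favouring redirection towards carbon fixation.

So I'd book it. Seen in all three cultures, that pattern would support a lasting adjustment after the first light exposure that reduces photosynthetic electron flow to hydrogen.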